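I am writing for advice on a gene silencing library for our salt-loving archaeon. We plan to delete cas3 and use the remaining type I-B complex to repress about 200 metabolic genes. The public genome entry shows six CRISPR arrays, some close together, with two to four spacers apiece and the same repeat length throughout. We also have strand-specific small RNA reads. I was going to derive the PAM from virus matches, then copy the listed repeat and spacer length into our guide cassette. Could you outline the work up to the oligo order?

Entries like yours come from software that finds repeated DNA, settles on a consensus, and labels whatever lies between copies as spacer. The first and last copies are often degenerate, which probably explains why the consensus can come out short when there are few others. The omitted bases are then listed in every spacer. Identical repeat lengths offer no reassurance, since each array can be miscalled alike.

That would leave your library with a truncated repeat, overlong guides, and probably the wrong PAM. Every four stray bases add about three mismatches to a genuine viral target, and a 5′ block puts the PAM within the presumed match, beyond the help of wider flanks. There is little evidence on how widespread this is, so check your own spacers first.

1. Download the loci with neighboring DNA, separate the repeat families, and use your RNA reads to fix their direction.

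2. Make two stacks of the unique spacers, one justified at each end, and compute how dominant the commonest base is in every column. Several nearly fixed columns at an edge indicate repeat sequence, ending where conservation drops away. One fixed base could be chance or acquisition bias.

3. Shift that block into each adjoining repeat, lengthening the outermost copy by the same amount even where it differs. The internal copies should agree with each other and any characterized relative. Diverse ends and complete repeats need no editing.

4. Align the DNA between nearby arrays, looking for decayed repeats with additional spacers.

5. Query viruses and plasmids, omitting CRISPR arrays. Apply the mismatch cutoff to full-length alignments, drop redundant hits, and plot ten bases per side from the spacer-matching strand.

6. Accept a motif only if several independent spacers place it immediately 5′ of the protospacer. Mismatches piled at one end suggest a boundary is still wrong, while a 3′ motif suggests reversed arrays.

7. Confirm interference in the strain that still has cas3. Then order the library using the verified PAM, repeat, and spacer length.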